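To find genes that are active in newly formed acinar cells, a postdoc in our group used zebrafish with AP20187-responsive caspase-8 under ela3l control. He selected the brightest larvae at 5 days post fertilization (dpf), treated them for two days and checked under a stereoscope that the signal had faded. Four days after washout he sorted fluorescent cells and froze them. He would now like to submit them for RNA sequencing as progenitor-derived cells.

I would hold the submission, because these tubes may largely contain cells that escaped treatment and their daughters. Choosing bright larvae does not ensure that every future acinar cell expresses the caspase. The pancreas is in rapid developmental growth until around 7 dpf, and its youngest cells probably activate ela3l too late to be killed. A remnant of a few percent is easy to overlook under a stereoscope, and sorting collects exactly that remnant.

The essential change is to add 5 µM AP20187 at 7 dpf and remove it at 9 dpf. Increasing the earlier dose would not solve the problem.

Before sorting again, he should examine siblings at two-day intervals through day 8 after washout, with 48 hours of EdU before each collection. Reporter-positive nuclei, especially EdU-labeled ones, should be almost absent on days 2–4, and qPCR should confirm loss of ela3l and trypsin. He can then harvest on days 6–8, as recovery accelerates.

A ptf1a reporter will show the few ela3l-negative cells spared in the pancreatic head. Without permanent lineage tracing, he should describe them only as the likely source.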